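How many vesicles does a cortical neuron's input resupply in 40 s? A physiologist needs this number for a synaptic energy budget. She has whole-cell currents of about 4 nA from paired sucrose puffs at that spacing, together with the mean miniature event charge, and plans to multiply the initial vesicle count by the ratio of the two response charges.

Each vesicle's charge scales with the actual driving force, V − IR, where V is nominal driving force, I is current magnitude and R is uncompensated access resistance. Counts therefore shrink by 1 − IR/V. Sucrose itself may double R between puffs, so resupply is undercounted. That figure is tentative, so measure R just before each puff as 5 mV divided by the capacitive peak from a 5 mV step. Divide each trace pointwise by 1 − IR/V, remove the plateau and recount to test the budget's sensitivity. The raw ratio serves only to compare similarly recorded groups.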